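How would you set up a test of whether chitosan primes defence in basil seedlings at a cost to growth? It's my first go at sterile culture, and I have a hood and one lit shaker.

I'd use four groups: mock or chitosan pretreatment, each with or without a later challenge. Priming means a faster or stronger response to that challenge, beyond what chitosan induces alone.

Sterilise seeds in 1% sodium hypochlorite for ten minutes and rinse five times. Basil turns gelatinous when wet, so use small batches and generous rinses. Germinate well spaced on half-strength MS agar for a week, then move clean, matched seedlings into 100 mL flasks, three per flask in 10 mL of half-strength MS with 1% sucrose. Shake at 80 rpm and 25 °C with 16 hours of light. Practise once without treatments, and switch to agar if the seedlings turn glassy.

Dissolve low molecular weight chitosan in dilute acetic acid, adjust to pH 5.6 and autoclave. Pilot 10, 50 and 100 mg/L, with matching acetate in the mocks. Treat for two days, rinse, and rest for three days in fresh medium.

Challenge with 1 µM flg22, or wounding if that gives no response, and measure phenylalanine ammonia-lyase expression at 0, 2 and 6 hours, or its activity at 24 hours. Use four flasks per group, counting each flask as one replicate.

For the growth cost, take dry weights from separate, unchallenged mock and chitosan flasks ten days after treatment. Added sugar might hide a cost, though this is uncertain for chitosan and basil, so repeat the comparison without sucrose before concluding there is none. Run the whole experiment three times.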